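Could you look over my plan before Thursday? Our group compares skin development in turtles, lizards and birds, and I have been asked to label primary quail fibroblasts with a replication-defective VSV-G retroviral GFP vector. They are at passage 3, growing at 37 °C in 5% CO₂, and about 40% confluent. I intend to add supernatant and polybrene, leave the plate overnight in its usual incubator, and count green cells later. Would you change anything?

Mammalian retroviral vectors deliver genes best near mammalian body temperature. That is why reptile cells kept around 26 °C can benefit from spending just the infection, 12–20 hours, at 37 °C. Your quail cells already grow at 37 °C, so there is no mismatch to correct, and your plan is right.

Working at biosafety level 2, add equal parts filtered supernatant and medium with 4–8 µg/mL polybrene. Leave the plate in its usual incubator overnight, replace the medium in the morning, and count green cells at about three days.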